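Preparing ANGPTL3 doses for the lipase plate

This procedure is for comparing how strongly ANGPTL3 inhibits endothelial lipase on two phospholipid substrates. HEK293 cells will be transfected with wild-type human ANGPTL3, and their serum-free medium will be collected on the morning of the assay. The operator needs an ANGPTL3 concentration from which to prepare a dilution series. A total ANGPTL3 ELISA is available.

1. Confirm the source of the protein. Total readings overstate the inhibitory pool in healthy human serum, where the most abundant form is a monomer that is probably inactive. This procedure uses fresh wild-type culture medium, whose ANGPTL3 is mostly trimer, so the total concentration is an adequate dose measure.
2. Spin the medium to remove cells and debris, which could interfere with either assay.
3. Run the total ELISA on several dilutions in duplicate. Use readings within the standard curve, because values outside it are unreliable.
4. Multiply by the dilution factor to obtain the stock concentration. No separate trimer measurement is needed for this material.
5. Prepare the dose series in medium from mock-transfected cells, so that every well receives the same amount of conditioned medium.
6. Include mock-medium and no-enzyme wells for each substrate. These define uninhibited activity and background.
7. Test both substrates with the same series that day, to avoid batch differences, and plot remaining activity against total ANGPTL3.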